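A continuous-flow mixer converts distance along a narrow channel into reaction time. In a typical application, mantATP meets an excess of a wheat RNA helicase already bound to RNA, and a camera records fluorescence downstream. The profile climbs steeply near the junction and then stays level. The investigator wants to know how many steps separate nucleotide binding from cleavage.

Reporting binding alone could omit a real conformational change. If cleavage and release follow that change quickly, departing diphosphate loses fluorescence at the same rate as the change adds it. This holds in a channel just as in a stopped-flow cell.

With fast binding, the slow amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound, ΔF is the enhancement over free nucleotide, and D and T denote the product and initial complexes. A product with 1.5 times the enhancement gives no phase at two-thirds the occupancy.

Select the label, therefore, by its diphosphate. Mix each candidate diphosphate with helicase-RNA, fit kobs = kon[diphosphate] + koff, confirm koff by an ADP chase, and calculate Kd = koff/kon. Seek a Kd well below the enzyme concentration in the channel, since a tenfold margin retains about 90%. The triphosphate must still bind rapidly and be cleaved.

If a slow phase emerges at the cleavage rate, test identically labeled ATPγS. Persistence without appreciable hydrolysis supports a change before cleavage. If every product binds weakly, model release explicitly and leave the step count open.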